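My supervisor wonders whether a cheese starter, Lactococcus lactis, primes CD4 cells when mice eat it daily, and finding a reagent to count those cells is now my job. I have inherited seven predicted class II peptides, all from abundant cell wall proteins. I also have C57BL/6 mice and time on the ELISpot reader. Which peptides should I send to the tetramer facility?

Two questions are tangled here: can mice respond to the peptide, and do presenting cells generate it from Lactococcus? Injecting Lactococcus and restimulating with peptides seems to settle both. Yet a blank well would tell me little, since cells against any single epitope might be too scarce to see.

Better to build up those cells first. Seven groups will each receive one peptide under the skin, 100 µg with 25 µg LPS in incomplete Freund's adjuvant, and an eighth will receive the adjuvant mixture alone. Twelve days later I will purify CD4 cells from spleen and draining nodes and add irradiated naive splenocytes.

Peptide wells at 25 µg/mL answer my first question. Wells containing whole killed Lactococcus answer the second, and I will titrate around 10⁸ bacteria. After deducting no-antigen IFN-γ spots, I want both counts higher than in group eight. I must not be tempted by a huge peptide count without bacterial recall.

This approach rests on one species, and cultured bacteria may differ from eaten ones. Tetramer staining of mesenteric nodes from fed and unfed mice will decide.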